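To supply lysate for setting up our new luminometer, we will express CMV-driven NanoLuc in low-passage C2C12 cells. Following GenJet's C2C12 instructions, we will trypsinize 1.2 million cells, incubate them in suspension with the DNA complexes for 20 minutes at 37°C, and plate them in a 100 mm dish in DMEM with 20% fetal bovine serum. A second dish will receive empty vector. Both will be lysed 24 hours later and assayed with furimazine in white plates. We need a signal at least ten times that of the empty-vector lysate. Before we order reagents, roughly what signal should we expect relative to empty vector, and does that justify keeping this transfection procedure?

What we will measure is total light from a lysate, and here that is very close to what we care about. It pools strongly expressing cells with untransfected ones, which would matter if we wanted transfection efficiency, but for setting up a luminometer we only need enough enzyme in the tube.

C2C12 cells can be awkward to transfect, particularly once confluent or differentiating. We are using low-passage cells and the suspension procedure intended for them, and 1.2 million in a 100 mm dish with 20% serum should remain proliferating myoblasts overnight. Even if only 5% took up plasmid, we would have about 60,000 expressing cells. CMV is active in these cells, and 24 hours is ample for a small, stable enzyme like NanoLuc to accumulate. Losing some cells to trypsinization or the reagent would barely touch our margin.

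On the other side of the ratio, empty-vector lysate contains no luciferase, so its reading comes from instrument background and faint furimazine autoluminescence. Residual serum might raise that slightly, but nowhere near the expected signal. Light leaking between wells of a white plate could lift a neighbouring blank, yet the leak is far too small a fraction to pull the ratio down to ten. The more plausible nuisance is that neat lysate exceeds the detector's linear range, which matters when the purpose is to set up the instrument.

We should expect at least a thousand times the empty-vector signal, quite plausibly ten thousand to a million times, and can be very confident of clearing tenfold. We keep the transfection procedure and order the reagents. Because neat lysate risks saturating the detector, we will read it as a tenfold dilution series.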